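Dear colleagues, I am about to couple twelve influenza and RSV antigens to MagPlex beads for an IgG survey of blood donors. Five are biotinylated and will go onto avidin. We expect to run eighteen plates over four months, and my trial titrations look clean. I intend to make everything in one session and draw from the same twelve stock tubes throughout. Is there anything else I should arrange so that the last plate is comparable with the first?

Results from refrigerated stock tubes could show donor differences that really reflect bead age. Your five avidin-captured antigens are most vulnerable, and their signals can climb or sink independently, defeating plate-wide scaling.

As soon as blocking ends, prepare eighteen aliquots per region plus spares, each holding 60,000 beads in normal storage buffer, and freeze them at −80°C. Thaw each only once. The next day, confirm that a thawed set matches a refrigerated set on serum titrations. Months of frozen stability remain formally unproven, so track every antigen with freshly thawed control serum throughout.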